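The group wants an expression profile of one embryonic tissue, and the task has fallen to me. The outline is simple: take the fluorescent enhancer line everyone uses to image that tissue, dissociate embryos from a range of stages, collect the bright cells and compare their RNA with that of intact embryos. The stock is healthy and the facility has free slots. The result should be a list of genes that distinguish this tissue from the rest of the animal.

Before anything else, I should ask how this line earned its reputation. People at microscopes recognise an organ by its form and ignore signal elsewhere, which a cytometer cannot do. The fly breathless (btl) enhancer illustrates the danger. It serves well for viewing trachea and is known to mark midline, yet a direct reporter also lights up amnioserosa, lateral ectoderm and endoderm. One should expect it to enrich trachealess only about twofold, and correcting for midline cannot remove the other three tissues.

I can't assume that every enhancer is so broad, as the evidence is slim, but I can test mine.

1. I will examine the very construct to be sorted, with the gain turned up, throughout embryos of every stage I collect, and record all sites of expression. If there are extra sites, I will seek a different enhancer or a pair of labels sharing only my tissue, and validate those in turn. This choice matters most.

2. I will try several gates on a small batch. For each, qPCR will give ratios of sorted cells to whole embryos for markers of my tissue, every extra site and one dark tissue.

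3. I will compare the target ratio with p/f, my tissue's RNA fraction after sorting over its fraction before. This is only a guide, since a marker expressed elsewhere, or a compressed array signal, reads low. Residual dark-tissue RNA suggests carryover and is a reason to narrow the gate. Extra sites enriched as much as the target are a reason to abandon the label.

4. I will divide the final profile into log2 intensity bands about 0.5 wide. Where in situ records exist, I will count target, ubiquitous, other-tissue and unexpressed genes in each, treating negative stains cautiously.

5. If I cannot get beyond modest enrichment, I will name the sample reporter-positive. It can still nominate genes for staining or support comparisons between mutants and controls.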